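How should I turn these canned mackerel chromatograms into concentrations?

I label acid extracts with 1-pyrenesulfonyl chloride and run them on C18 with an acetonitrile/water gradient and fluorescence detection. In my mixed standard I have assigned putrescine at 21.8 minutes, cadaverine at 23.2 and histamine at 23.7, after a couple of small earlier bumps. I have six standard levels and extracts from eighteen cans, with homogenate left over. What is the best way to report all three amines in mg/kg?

The usual approach is to calibrate one peak per amine, but with this reagent that can leave out much of your histamine. Putrescine and cadaverine give one peak each, whereas fully labelled histamine can give three widely separated peaks, apparently isomers, with the same mass and excimer fluorescence. Your earlier bumps may be two of them. Using only the last peak loses signal and biases the answer whenever its share changes. The evidence for this pattern is limited, so confirm it on your column.

1. Label each amine separately, along with a reagent blank. Use a few hundredfold excess of reagent at about pH 9.6 and 60 °C for 15 minutes, then quench with proline. Signal drops at pH 10 and above.

2. Excite at 350 nm and detect near 486 nm, which favours products with several pyrenes.

3. Search the entire histamine run. Accept peaks that are absent from the blank, grow with concentration and show excimer emission. Ultraviolet detection may miss one. If you have mass spectrometry, look for the protonated, doubly labelled product near m/z 640. A missing label subtracts 264.

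4. Adjust the gradient until cadaverine and the histamine peak just after it have a resolution of at least 1.5. Otherwise histamine can be counted as cadaverine.

5. Add all confirmed histamine areas in every standard and extract, and calibrate on that total.

6. Compare slopes in spiked mackerel and pure standards, because fish matrix can make results severalfold low. Do not rely on 1,7-diaminoheptane to correct this. If the slopes differ, spike portions before extraction and plot area against added mg/kg. The original concentration is the intercept divided by the slope.

7. Check recovery with independent spikes, since histamine can still read roughly a third low after calibration in matrix.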